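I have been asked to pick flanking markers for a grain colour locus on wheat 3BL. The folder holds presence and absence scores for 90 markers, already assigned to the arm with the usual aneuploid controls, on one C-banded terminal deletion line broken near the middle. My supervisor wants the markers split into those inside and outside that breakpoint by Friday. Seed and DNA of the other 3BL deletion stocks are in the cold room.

What does a positive score actually tell me? It says the sequence is somewhere in that plant. If a small piece from near the tip rejoined the broken end, banding could have missed it, and I would be putting distal markers near the centromere. Extracting the DNA again would only repeat the mistake.

So I need those other stocks. The minimum is two independent lines broken farther out, one just past my boundary, but this locus matters enough to run them all. A truly proximal marker must appear in my boundary line and in every line that keeps more of the arm. A distal call needs a negative boundary line and a consistent series.

I will arrange the lines to give the fewest breaks in that nested pattern, even if this contradicts their catalogue values. Markers present in my line but missing from longer arms get placed from the other lines. I will retest lone oddities and give any shared pattern its own bin.

Could I just add a larger deletion? No, because absence there would look like a location between the two breaks. My final picks also need checking against the assembly.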